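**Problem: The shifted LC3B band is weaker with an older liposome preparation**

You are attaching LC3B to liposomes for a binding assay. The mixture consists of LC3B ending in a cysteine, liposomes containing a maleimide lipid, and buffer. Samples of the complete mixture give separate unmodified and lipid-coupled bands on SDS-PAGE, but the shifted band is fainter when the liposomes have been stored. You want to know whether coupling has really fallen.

**Interpretation:** If the shifted band's share of the lane has dropped, coupling has fallen. Band shifts become ambiguous in enzymatic lipidation, where ATG7 uses ATP to form soluble AMPylated LC3B that can overlap the lipidated band. That situation calls for pelleting the membranes and running a control without ATG3. Your mixture couples through maleimide chemistry and contains neither ATG7 nor ATP, so this intermediate cannot form. Ordinary densitometry of the complete mixture is appropriate.

**Likely cause:** Maleimide groups hydrolyse in water, especially at higher pH, so stored liposomes gradually lose reactivity.

**Remedy:** Prepare fresh liposomes and use them promptly, at pH 6.5 to 7.5. Make sure the protein's cysteine is reduced, and remove any DTT or mercaptoethanol beforehand because these compete for maleimide. Run fresh and stored preparations side by side with the same protein stock, including an uncoupled sample to mark the starting band.

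Subtract the gel background and calculate the percentage coupled as 100 × shifted band / (shifted + unmodified bands). Recovery with fresh liposomes points to storage as the cause.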